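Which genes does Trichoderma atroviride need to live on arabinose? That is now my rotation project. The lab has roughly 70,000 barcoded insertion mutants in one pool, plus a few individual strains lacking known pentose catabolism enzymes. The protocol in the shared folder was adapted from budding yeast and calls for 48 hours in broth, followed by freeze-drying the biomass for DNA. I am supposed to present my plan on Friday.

That protocol assumes growing cells keep separating and mixing, which hyphae don't do. This may be why broth replicates can correlate as weakly as 0.1. I'll propose plating spores and sequencing their offspring spores, for which I can plan on something like 0.6.

Fresh conidia from supplemented rich agar will supply a time-zero sample and inocula for minimal plates containing 1% arabinose or 1% glucose, three of each. After about 84 hours at 28 °C, I'll wash off the new conidia and mix each suspension before extraction.

Someone will object that a mutant unable to sporulate will look unable to use arabinose. It should also vanish on glucose, though, so I'll demand a defect against both glucose and time zero. In each comparison, the gene's mean log2 ratio of relative barcode abundances must fall below −1.5, and that mean divided by its standard error below −3.

The plate advantage has not been widely tested, so a small pilot comes first. Losing the known pentose mutants won't be enough to pass it, because the replicates must agree too.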